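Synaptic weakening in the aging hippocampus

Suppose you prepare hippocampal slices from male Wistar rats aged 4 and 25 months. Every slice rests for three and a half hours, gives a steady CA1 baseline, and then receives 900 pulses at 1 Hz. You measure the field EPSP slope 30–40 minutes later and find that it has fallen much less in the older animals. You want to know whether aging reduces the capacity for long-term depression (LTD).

A hasty report would call this lost capacity, although the old slices may only need longer. After slicing, 1 Hz LTD takes hours to develop fully, and aged tissue is slower. Equal rests can therefore produce a deficit of half or more that largely disappears later. Repeat the experiment with trains starting 5–7 hours after dissection, balancing times between ages. Plot LTD against time since dissection, and compare ages where both curves are flat. Evidence for this window is limited, so pilot it, and report early results separately, since waiting could hide a real deficit.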